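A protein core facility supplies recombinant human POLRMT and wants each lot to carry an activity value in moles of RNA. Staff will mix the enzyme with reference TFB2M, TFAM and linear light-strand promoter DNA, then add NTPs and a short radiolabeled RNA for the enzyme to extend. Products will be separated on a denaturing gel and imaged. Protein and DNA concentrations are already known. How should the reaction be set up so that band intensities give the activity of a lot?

Begin with the origin of the signal. A primer labeled on its 5′ phosphate carries the same label however long it grows. If P is total primer concentration, R is run-off counts and L is all counts in the lane, then R/L is the fraction of primer converted into full transcripts. Primed run-off concentration is therefore P × R/L.

This reflects the enzyme's capacity only if the primer starts chains well. The transcript opens with three copies of one base, which gives three candidates. A dinucleotide can pair in two positions within that run. It slips, and it can gain the +4 base prematurely, probably by misalignment, leaving a dead-end trimer. The second candidate, spanning +2 to +4, appears to fix the alignment, but it is that very dead end and performs poorly when supplied ready-made. The third, spanning +1 to +3, looks slippery but is extended efficiently and specifically. This last fact cannot be deduced from pairing alone.

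The procedure follows from these points.

1. Use the +1 to +3 trinucleotide with a labeled 5′ phosphate.
2. Confirm that it forms no ladder with only the repeated nucleotide, and gains one base with only the +4 nucleotide.
3. Confirm full-length RNA with four unlabeled NTPs, because a single addition might lead nowhere.
4. Begin at 100 nM DNA, 1 µM POLRMT and 1 µM TFB2M. Increase P until yield plateaus and primer remains in excess.
5. Find the TFAM optimum, starting near 300 nM, and hold it constant between lots.
6. Stop within the linear period, typically 5–15 minutes. Keep unextended primer on the gel, or L will be too small.
7. Report P × R/L divided by DNA concentration, along with the time and conditions.

The penalty for a poor primer has not been quantified, but running the candidates side by side on one lot would show it. Any other polymerase or promoter needs its own primer test.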